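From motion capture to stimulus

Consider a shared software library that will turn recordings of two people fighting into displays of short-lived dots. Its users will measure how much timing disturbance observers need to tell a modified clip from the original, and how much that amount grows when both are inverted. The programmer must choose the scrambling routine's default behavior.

The important decision is where the time offset is assigned. Assigning it once per limb seems attractive, because it disturbs the body's configuration while sparing its parts. With these fighters, however, the resulting thresholds are about equal upright and inverted, so every user would inherit a task without the intended effect. Assigning different offsets to the three joints of each limb yields thresholds that approximately double under inversion. Offer whole-limb shifting as an option for questions about interlimb coordination, and make separate offsets within each limb the default.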